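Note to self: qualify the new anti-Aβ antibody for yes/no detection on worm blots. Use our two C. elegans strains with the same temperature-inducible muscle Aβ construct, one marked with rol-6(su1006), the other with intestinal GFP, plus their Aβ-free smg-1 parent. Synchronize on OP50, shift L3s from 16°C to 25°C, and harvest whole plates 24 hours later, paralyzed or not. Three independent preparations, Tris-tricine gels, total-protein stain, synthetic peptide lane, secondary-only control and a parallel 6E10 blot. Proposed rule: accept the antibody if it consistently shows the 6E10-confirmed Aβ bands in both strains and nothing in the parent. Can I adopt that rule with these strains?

The two strains carry different markers, so the first thing to consider is whether either marker could produce a band you would mistake for Aβ. The parent lacks both the mutant collagen and GFP, which means it isn't a perfectly matched negative for either strain. But an antibody recognizing GFP would give its extra band in only one strain, as would one recognizing something peculiar to the rollers. Your rule requires the bands in both, at positions confirmed by 6E10, with synthetic peptide showing where the monomer runs. A marker artifact has no plausible way to satisfy all of that.

Rolling could matter if you were scoring paralysis, and differences in transgene dosage could matter if you were comparing amounts. Here each strain only has to contain detectable Aβ. Harvesting whole plates avoids selecting worms by phenotype, and 24 hours at 25°C is a reasonable induction for this system. Should induction fail in one preparation, the parallel 6E10 blot would reveal it, so you wouldn't wrongly blame the new antibody.

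Could the parent look clean for the wrong reason? Underloading or poor transfer would show in the total-protein stain, while the peptide lane tells you whether something as small as Aβ stayed on the membrane. The parent also shares the smg-1 background, the OP50 and the temperature shift, so cross-reaction with bacterial or ordinary worm proteins should appear there. Binding by the secondary has its own control.

Aggregation may give you several bands, and two antibodies needn't weight those species equally. That would complicate a claim about particular oligomers, but it doesn't undermine calling Aβ present or absent. Tris-tricine gels suit the size range, and three independent preparations are enough to see whether such a call repeats.

Yes, adopt the rule with these strains and run it as written. An antibody that passes is qualified for yes/no detection on your worm blots under these conditions.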